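Whatever is lightly held on a surface may leave when a new solution passes over it. In one kind of binding sensor, antibody fragments hang from a chip by a single tag. Incoming antigen can apparently release some, though nobody knows how. The signal sinks, and the analyst, assuming an unchanged surface, overestimates how quickly antigen lets go.

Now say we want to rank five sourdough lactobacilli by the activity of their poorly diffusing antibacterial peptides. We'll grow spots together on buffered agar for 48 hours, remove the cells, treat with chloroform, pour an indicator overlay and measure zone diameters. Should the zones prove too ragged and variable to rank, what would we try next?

Here again, fluid crosses a lightly held layer before we take the reading, and may rearrange it. Peptide corresponds to the fragments and molten agar to the injection, although we can't claim a shared mechanism. Released fragments wash away, whereas our peptide could keep killing elsewhere and exaggerate a strain's potency.

With some Bacteroides peptides, pouring probably spreads real activity into streaks and distant spots whose position doesn't reveal their source. To test that suspicion here, plate each strain alone and vary the pouring direction. Streaks should follow it, and producer-free plates should have none. For the ranking, let the overlay solidify first, then spot about 5 µl of serial dilutions of each extracted peptide, with a solvent control. Compare the last dilutions that inhibit.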